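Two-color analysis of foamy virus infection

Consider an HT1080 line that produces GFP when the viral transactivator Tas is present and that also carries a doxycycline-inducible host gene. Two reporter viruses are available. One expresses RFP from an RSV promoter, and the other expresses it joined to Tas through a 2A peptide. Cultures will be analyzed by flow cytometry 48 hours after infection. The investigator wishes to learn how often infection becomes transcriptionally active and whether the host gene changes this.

Choose the marker's promoter first, because it decides which infections you can see. For this question, use RSV-driven RFP. Tas must start from a weak internal promoter, and silent or defective genomes can still express an independent marker. Expect only about a tenth of red cells to turn green, even in permissive cells. The linked reporter suits counting active infections, but it hides the rest and may undercount infected cells roughly tenfold.

Next, run a low-multiplicity pilot to measure the red fraction f and the green share of red cells p. The starting value of 0.1 has narrow support and may change with construct, cell line or timing.

Then collect N = k/(f × p) cells to obtain k double-positive events. The relative standard error of p is about sqrt((1 − p)/k). For f = 0.02, p = 0.1 and k = 500, collect 250,000 cells for about 4% error. Assuming that half activate would yield only 100 events. Size each condition separately, since p = 0.01 would demand 2.5 million cells.

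Report both RFP titer and green share. With the constitutive marker, inhibition of the internal promoter should mainly lower the share. With the linked marker, it lowers the titer while overlap stays high, so high overlap cannot exclude inhibition.

Include three controls. Test the indicator with an unrelated vector expressing linked RFP and Tas constitutively. Most red cells should turn green, although this may supply more Tas than infection does. Separate reduced expression from reduced integration by counting drug-resistant colonies from a single-cycle vector with a constitutive resistance gene, alongside an integrase inhibitor control. Exclude secondary spread by confirming that adding this inhibitor at 24 hours leaves the 48-hour result unchanged.

Finally, call red-only cells latent only after showing reactivation. These measurements cannot distinguish latency from defective genomes or effects of the inserted cassette.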